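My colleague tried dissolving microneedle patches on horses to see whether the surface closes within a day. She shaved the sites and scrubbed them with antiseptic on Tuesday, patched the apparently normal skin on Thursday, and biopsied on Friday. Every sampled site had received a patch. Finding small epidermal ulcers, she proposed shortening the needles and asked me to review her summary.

Tuesday's shave and scrub came only three days before biopsy. In horses, that preparation alone can leave microscopic ulcers and inflammation in outwardly normal skin, so these slides cannot convict the needles. Before redesigning anything, she should compare patched, prepared but unpatched, and untouched skin blind within each horse. Only damage beyond the preparation background counts against the patch, although equally ulcerated controls would not clear it. Gentle clipping, with shaving delayed until biopsy, should give a cleaner baseline, but that remedy is untested and needs a pilot.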